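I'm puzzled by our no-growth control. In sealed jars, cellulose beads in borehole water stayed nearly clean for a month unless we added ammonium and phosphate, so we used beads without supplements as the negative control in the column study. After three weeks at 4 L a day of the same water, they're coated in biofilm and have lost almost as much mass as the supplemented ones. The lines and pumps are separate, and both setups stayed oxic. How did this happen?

Most likely the borehole water itself supplied the nitrogen and phosphorus. A jar holds one small ration, and growth stops when that is spent, whereas each column received 84 L, or 168 times the contents of a 500 mL jar. Biofilms scavenge very dilute nutrients, and the cellulose provides the carbon. For illustration, just 10 µg/L of phosphorus and 0.2 mg/L of nitrate nitrogen would deliver about 0.8 mg and 17 mg, enough for tens of milligrams of cells and the breakdown of considerably more cellulose. Flow also brings fresh cells and removes waste products.

The similar mass losses suggest that both sets of columns were approaching another limit, such as accessible bead surface. Your unsupplemented columns are therefore a valid low-nutrient treatment, but you need a different negative control.

These checks should settle it:

- Measure nitrate, ammonium and low-level phosphate at the inlet and outlet, and multiply the difference by the volume passed. A routine "not detected" can hide an ample supply.
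- Put equal bead masses in one jar left unchanged and another whose water is replaced daily. Growth with replacement supports the supply explanation.
- Compare the source water with water from the column inlet. Higher nutrients at the inlet would point to the reservoir or tubing, which you should then clean or replace.
- Run sterile beads under sterile flow to measure abrasion or leaching. That could inflate the mass loss, although it would not explain the biofilm.

For the next run, use that sterile column as your no-growth control, with autoclaved beads and lines and 0.2 µm filtered feed, and check the effluent for contamination. Filtering alone will not remove dissolved nutrients. Glass beads in raw water will show how much grows without cellulose. If you want to demonstrate nutrient limitation, use synthetic groundwater lacking nitrogen and phosphorus, or recirculate a small fixed volume. Sample weekly, since supplements may have given an early lead that disappeared by week three.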